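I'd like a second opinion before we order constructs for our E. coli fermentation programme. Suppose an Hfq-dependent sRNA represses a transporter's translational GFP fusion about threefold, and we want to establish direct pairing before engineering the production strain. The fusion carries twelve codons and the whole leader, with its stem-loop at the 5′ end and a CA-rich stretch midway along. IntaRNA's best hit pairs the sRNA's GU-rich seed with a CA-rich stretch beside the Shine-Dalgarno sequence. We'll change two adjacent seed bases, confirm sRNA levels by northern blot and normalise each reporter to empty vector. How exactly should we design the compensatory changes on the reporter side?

The usual compensatory test changes the seed, changes the predicted target bases, and looks for repression to be lost with either mutant and restored with both. That pattern depends on the seed having a single place to pair. This leader has two CA-rich stretches, and a repetitive GU-rich seed could plausibly bind either. IntaRNA's top ranking does not establish which is used in the cell.

Other risks look smaller. The northern blot will reveal an unstable mutant sRNA. CA-rich sequences can enhance translation, so changing them may alter basal fluorescence, but normalising each reporter to its own empty vector handles that while the signal remains measurable. The 5′ stem-loop can be left untouched, and twelve codons should preserve the initiation region.

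The midway stretch cannot be dismissed for being far from the Shine-Dalgarno sequence, because sRNAs such as GcvB can repress through upstream CA-rich elements. If the sites are redundant, mutating only the proximal one would leave wild-type repression largely intact. If both are needed, compensating only one would give weak rescue. Either result could wrongly discredit direct pairing. Use of the second site is uncertain, but likely enough to design for now.

The seed should therefore be aligned against each stretch separately, and two adjacent seed bases chosen that pair in both duplexes. At each site, the two opposing bases should be changed to Watson-Crick partners of the mutant seed, preferably by swapping G and C. The chosen substitutions should spare the Shine-Dalgarno sequence and create no new fold or shifted pairing register.

The order should comprise three mutant reporters, compensated at the proximal site, the midway site and both, each tested alongside the wild-type reporter with both sRNAs and empty vector. The double-site reporter is the decisive one, expected to escape the wild-type sRNA and regain repression with the mutant, while the singles apportion the effect.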